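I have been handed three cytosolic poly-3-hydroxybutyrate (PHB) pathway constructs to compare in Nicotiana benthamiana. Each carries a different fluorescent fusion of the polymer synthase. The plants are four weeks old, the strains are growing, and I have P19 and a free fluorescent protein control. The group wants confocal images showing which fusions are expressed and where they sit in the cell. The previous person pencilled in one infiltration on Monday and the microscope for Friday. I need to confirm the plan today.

Friday is day 4, so I should think about what has to be present by then. If I were measuring PHB, I would change the booking. Polymer made in the cytosol can be undetectable at days 3–5, and I would re-infiltrate on day 5 and collect on day 13 to let it accumulate.

However, the request is for images of the fusion proteins. Their fluorescence does not depend on any polymer having built up, and days 3–5 are when I expect it to be strongest. Waiting until day 13 could cost me the signal I need. The ordinary schedule is right for this job.

On Monday I will adjust the pathway and P19 strains to an OD600 of 0.5 and mix them equally. I will infiltrate mature leaves, spread each construct over several plants and vary the leaf positions so that no construct always gets the best tissue. I will mark the patches and include both the free fluorescent protein and a P19-only control.

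On Friday I will note the condition of each patch, cut pieces away from the syringe wound and mount them in water. The P19-only tissue will show me the autofluorescence, and the free protein will show me what an untargeted distribution looks like. I will choose settings that avoid saturation and hold them constant for the three fusions, imaging several fields from every plant.

I will also freeze some tissue that day for an immunoblot against the tag. A cleaved tag could look like a nicely dispersed fusion, so I want to see that the protein is full length.

My report will cover expression and location, and it will make no claim about which construct yields the most polymer. I am confirming the single infiltration and keeping Friday's booking.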